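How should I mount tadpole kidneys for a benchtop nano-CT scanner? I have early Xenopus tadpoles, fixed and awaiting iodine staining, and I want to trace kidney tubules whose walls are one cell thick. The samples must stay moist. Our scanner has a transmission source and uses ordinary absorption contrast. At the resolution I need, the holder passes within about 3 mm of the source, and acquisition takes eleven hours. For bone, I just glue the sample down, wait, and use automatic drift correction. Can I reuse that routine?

The detail that stands out is eleven hours at 3 mm from the source. Radiant heat will reach your tissue throughout that time, and it can blur single-cell walls, weaken their signal, or collapse them. Settling does not remove a continuing heat input, and drift correction cannot fix a tubule that changes shape. Your most important addition is a reflective Mylar wrap.

1. If true dimensions matter, take confocal images before iodine staining. Preparation can shrink tissue and close lumens, making CT volumes too small.

2. Place the stained tadpole in just-melted cocoa butter within a plastic straw roughly 4 mm across. Once set, the butter holds it gently and stops it drying.

3. Wind a few snug layers of reflective Mylar around the section containing the tadpole. This turns back radiant heat while absorbing few X-rays. Tape it outside the imaged region and, given your narrow gap, carefully check a complete rotation.

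4. Allow the mount to equilibrate, then take two projections at one angle, several minutes apart. If things keep moving, add film or back away from the source.

5. Image the kidney at around 0.5–0.6 μm. For wider coverage, use around 1.5 μm or stitch overlapping fields.

6. Try plain thresholding first. You might expect the butter's crystals to look grainy, but the background is smooth, probably because attenuation barely varies within it. Deal with voids or texture only if you see them. Strongly phase-sensitive imaging might behave differently.

7. Look for crisp, unbroken walls, verify their identity in histological sections, and compare the lumens with your confocal images. Sharpness alone does not rule out shrinkage.

The case for Mylar rests on limited qualitative evidence, and the best layer count is unknown. Try a spare tadpole with and without it on your machine, starting wrapped so that lasting heat damage does not spoil the comparison.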